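Mirin is used to discover whether a nuclease destroys DNA replication forks that have backed up. If more such forks appear with the inhibitor, destruction is inferred. Yet mirin also affects a rival restart pathway, possibly causing more forks to back up in the first place. A rescue may therefore owe something to a process nobody meant to touch.

**Exercise**

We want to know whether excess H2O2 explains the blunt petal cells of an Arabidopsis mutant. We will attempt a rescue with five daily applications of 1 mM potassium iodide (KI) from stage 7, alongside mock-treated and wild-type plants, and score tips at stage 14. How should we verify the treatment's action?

**Solution**

This rescue also relies on one compound aimed at one of two connected processes, so the result will pool whatever happens to both. Read KI for mirin, H2O2 for fork destruction, and superoxide for the rival pathway. The error here could run the other way: if extra superoxide keeps tips blunt, a failed rescue would wrongly clear H2O2.

Repeated KI can indeed tilt mature petals toward superoxide while removing H2O2. This is unexplained and varies among laboratories, so test it in each genotype.

Give sibling petals 30 minutes in either 10 µM CM-H2DCFDA for H2O2 or 40 µM dihydroethidium for superoxide, and image the middle of the adaxial blade. Expect KI to dim the first and brighten the second, so fix the dihydroethidium gain using treated petals. If that pattern appears, report both shifts, and interpret neither rescue nor its failure as the effect of peroxide removal alone.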